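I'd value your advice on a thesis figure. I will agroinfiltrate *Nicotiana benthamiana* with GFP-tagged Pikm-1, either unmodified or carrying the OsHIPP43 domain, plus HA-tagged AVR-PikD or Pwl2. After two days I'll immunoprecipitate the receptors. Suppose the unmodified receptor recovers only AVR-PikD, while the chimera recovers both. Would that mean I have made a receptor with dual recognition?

Test which effectors activate the chimera before you write that legend. Score cell death with Pikp-2 and each effector, beside a no-effector patch, and confirm that AVR-PikD activates wild-type Pikm-1. Avoid pairing the chimera with Pikm-2, as that combination is autoactive.

Expect the chimera to respond only to Pwl2. AVR-PikD still co-precipitates with it, but causes no cell death and, unlike Pwl2, shows no detectable binding to the purified replacement domain.

Add two baits to your first blot, at matched inputs: Pikm-1 with CC fused straight to NB-LRR, and an unrelated GFP-tagged protein. AVR-PikD associates even without the integrated domain, though that doesn't establish a direct or specific contact. Signal with the unrelated bait means background. If that lane is empty, equal deletion and chimera signals show that the rest of the receptor is enough. Extra chimera signal could reflect a contribution from OsHIPP43 or poor folding of the deletion.

Put the leaves next to the blot and, if only Pwl2 activates the chimera, title the figure as a specificity switch.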